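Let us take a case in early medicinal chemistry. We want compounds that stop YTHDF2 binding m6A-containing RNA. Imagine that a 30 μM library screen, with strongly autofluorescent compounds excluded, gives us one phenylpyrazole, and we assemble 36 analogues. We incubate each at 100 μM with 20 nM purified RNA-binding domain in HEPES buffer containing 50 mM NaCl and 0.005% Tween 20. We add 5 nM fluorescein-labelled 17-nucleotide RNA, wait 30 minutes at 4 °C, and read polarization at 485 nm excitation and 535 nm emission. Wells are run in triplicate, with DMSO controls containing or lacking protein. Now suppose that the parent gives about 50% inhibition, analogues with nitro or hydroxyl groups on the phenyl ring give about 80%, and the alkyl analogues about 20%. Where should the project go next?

Your reader measures the balance of parallel and perpendicular light from everything in the well, so I would first ask whether inactive compounds could produce this pattern. They are in 20,000-fold excess over the probe, the library's fluorescence filter does not cover new analogues, and DMSO wells cannot reveal compound optics. However, moving from 50% to 80% apparent inhibition would take depolarized background roughly comparable to the probe's whole signal. Simple phenylpyrazoles absorb mainly in the ultraviolet, and nitro groups usually suppress fluorescence, so this is unlikely at 485 nm unless there is extended conjugation or a bright impurity. Simple absorption largely cancels in the ratio, while scatter and lifetime shortening usually raise polarization. Those effects could hide activity in the alkyl compounds more readily than invent it in the others. Your raw intensities should expose any artefact large enough to matter.

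The probe could also be released without anything occupying the m6A pocket. At 100 μM, aggregates might sequester 20 nM protein, and 0.005% Tween gives only partial protection. Yet aggregation driven by greasiness would tend to favour the alkyl analogues, which are your weakest. That counts against it as the explanation for the whole series, although individual nitro or phenolic compounds could still act nonspecifically.

The likeliest reading is weak but real inhibition with a preliminary preference for the nitro and hydroxyl substituents. Assuming simple curves, the IC50 values would be roughly 25 μM for those, 100 μM for the parent and 400 μM for the alkyls. I would take the best few forward into dose-response measurements, with the parent and one alkyl analogue for comparison, including compound-only wells, compound-plus-probe wells and a higher-detergent condition. Then confirm binding to the protein by a non-fluorescent method such as NMR or SPR. If that holds, expand around those positions, including nitro replacements such as nitrile, and test selectivity against the other YTH proteins.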